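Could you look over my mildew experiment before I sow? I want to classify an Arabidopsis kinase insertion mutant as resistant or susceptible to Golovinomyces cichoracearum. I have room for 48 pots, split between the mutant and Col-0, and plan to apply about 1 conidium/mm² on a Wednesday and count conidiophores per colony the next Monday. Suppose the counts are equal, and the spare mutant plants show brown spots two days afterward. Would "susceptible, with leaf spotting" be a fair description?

A mutant that forms lesions late can look like wild type in a sparse, day-five assay and still be resistant. Arabidopsis edr2-6 does this with your fungus. Its lesions show around day seven after a light inoculation and around day four after a heavy one. A week after the heavy dose, it bears only about a fifth as many conidiophores per leaf area as wild type. Your spots would also come after scoring, so equal Monday counts would not settle the description.

The main change I would make is to add a heavily inoculated set and read it on day seven.

1. Sow all 48 pots as one batch and grow the plants for three weeks. Assign half of each genotype to your existing plan.
2. Using the same batch of spores, inoculate the remaining mutant and Col-0 plants together at about 100 conidia/mm². Lay agar-coated coverslips between the pots and count the spores on them to verify delivery.
3. Score the light set per colony on Monday, as intended.
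4. Harvest the heavy set on Wednesday, a full week after inoculation, and stain the leaves with trypan blue.
5. Count mature conidiophores in five random 0.16 mm² fields on each of at least ten leaves per genotype. Express them per mm², since the colonies will have run together. Keep fields that fall on brown or fungus-free tissue, or you will bias the result.
6. For each set, divide the mutant mean by the Col-0 mean.

That dose and day work for edr2-6. For your kinase mutant they are starting points, and the paired sets will tell you whether they help. Hold off on "susceptible" until you have both ratios. If the heavy, late ratio is clearly the lower one, describe the line as having resistance that the day-five colony assay misses.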